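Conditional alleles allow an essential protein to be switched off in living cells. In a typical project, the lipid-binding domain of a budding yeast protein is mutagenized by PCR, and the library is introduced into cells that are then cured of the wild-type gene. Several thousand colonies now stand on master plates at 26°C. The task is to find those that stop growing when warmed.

Replicate every master plate to 26°C, 35°C, and 37°C. After two days, keep colonies that grow at 26°C and fail on either warm plate. The hottest plate is not always the strictest test. A lipid-pocket mutant can fail at 35°C yet grow at 37°C, possibly because heat raises the level of the lipid PI(4,5)P2 enough to offset weak binding. The intermediate plate belongs in the primary screen, since retesting cannot recover discarded colonies. Few such alleles are documented, so compare both warm plates to learn how your own target behaves.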